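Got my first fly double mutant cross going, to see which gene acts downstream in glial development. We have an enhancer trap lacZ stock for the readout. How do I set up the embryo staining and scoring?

I'd stain for β-galactosidase and Repo by immunofluorescence, comparing wild type, both single mutants and the double in parallel. Repo labels nearly all glia except the midline ones, so it helps distinguish losing cells from losing enhancer activity. Check your stocks first: use GFP-marked balancers to identify homozygotes, since lacZ balancers can confuse the readout, and keep the enhancer trap copy number equal. Expect 1 in 16 embryos to be double mutant if the genes are on separate chromosomes, or 1 in 4 from a balanced recombinant.

Collect on yeasted apple juice plates for 3 hours at 25°C, then age for 12 hours to get mostly stages 15 to 16. Dechorionate in 50% bleach for 2 to 3 minutes, rinse well, and shake for 20 minutes in equal volumes of heptane and 4% formaldehyde in PBS. Replace the lower layer with methanol, shake hard for 30 seconds, and keep the embryos that sink. They store in methanol at −20°C, so you can pool collections.

Rehydrate in PBS with 0.1% Triton and block for 30 minutes in 5% goat serum. Incubate overnight at 4°C with rabbit anti-β-galactosidase (start at 1:1000), mouse anti-Repo (8D12, 1:20) and chicken anti-GFP (1:1000), since methanol quenches GFP. Wash four times for 15 minutes, add secondaries at 1:500 for 2 hours, wash again, and mount ventral side up in 70% glycerol. Practise on the reporter stock first. Without a confocal, HRP and DAB staining works well.

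Stage by gut shape, then score glial number and position blind in the same three or four abdominal segments of 10 to 15 embryos per genotype, treating each embryo as one replicate. Tally lacZ-positive cells that lack Repo separately, since enhancer traps often label other cell types that could pass for glia in a mutant.

In a regulatory pathway, the double resembles the downstream mutant, provided the alleles are null and the singles have distinct, ideally opposite, phenotypes. If both simply lose glia, the double won't order them, so test whether expressing one gene rescues the other mutant.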